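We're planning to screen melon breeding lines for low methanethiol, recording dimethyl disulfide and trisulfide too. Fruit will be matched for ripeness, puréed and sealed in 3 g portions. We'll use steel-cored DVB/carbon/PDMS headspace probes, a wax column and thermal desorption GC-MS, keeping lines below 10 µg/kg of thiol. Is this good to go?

Ripeness is the usual objection to aroma screens, but you've matched it.

I'd look instead at your reliance on an unstable compound reaching the detector intact. Preparation can bring along chemistry that nobody requested, shifting material into other forms. When bee venom enzyme is used to trim a phospholipid, some product can also lose its phosphate, probably because another enzyme comes along in the bottle.

What comes along with your coating is steel, which may oxidise methanethiol, although nobody should call that proven. You could keep smelly lines because their thiol disappeared, and attribute surplus trisulfide to their genes.

A promising coating doesn't ensure thiol recovery. Probes like yours can show nothing at levels far above your cutoff. Some labs fare better than others, so check yours with purée spiked only with methanethiol at 10 µg/kg. If the thiol is missing or the polysulfides climb, move to a thin film plus one glass-jacketed PDMS stir bar. Let them share an unstirred headspace for 150 minutes at 40 °C, desorb them together, and repeat the spike before scoring any lines.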